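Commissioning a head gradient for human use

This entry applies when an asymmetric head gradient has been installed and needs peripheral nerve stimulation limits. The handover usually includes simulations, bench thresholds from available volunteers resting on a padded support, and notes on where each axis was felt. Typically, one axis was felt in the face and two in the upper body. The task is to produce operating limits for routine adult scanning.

The facial sensation marks the axis that needs attention, typically left-right. Its threshold is especially sensitive to head position and age, and may be a third or more lower in the scanner even when simulations support the bench values.

1. **Measure this axis first.** Agreement on the other two cannot validate it, and a 20% margin may be insufficient.
2. **Recruit 20–30 people across the intended ages, including young adults.** Individuals differ more than twofold, and thresholds rise with age. Recalling the bench volunteers preserves their age bias.
3. **Use the real RF coil at the deepest practical insertion, and measure the glabella's offset from isocenter on a localizer.** Each centimeter footward can add about 20 mT/m. Because the shoulders stop inward movement, unnoticed errors probably inflate thresholds.
4. **Increase amplitude to first sensation at several rise times.** Refine in small steps and record the site, which distinguishes facial from trunk stimulation.
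5. **Repeat at 2 and 4 cm footward.** The sizes quoted here rest on one coil, so you need a local slope.
6. **Fit all stimulated and unstimulated outcomes.** Use logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where τ and G are zero-to-peak rise time and amplitude, and φₖ are mean-centered age and offset. Dropping people who felt nothing would bias thresholds downward.
7. **Calculate G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for the intended ages and deepest position.** Set limits below this, because half of people feel stimulation there.
8. **Match age and position before pooling with bench data.** Divide any remaining gap by your slope to judge whether a plausible displacement explains it. Anatomy may also contribute, so this does not prove the cause.

Symmetric and whole-body coils may behave differently.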